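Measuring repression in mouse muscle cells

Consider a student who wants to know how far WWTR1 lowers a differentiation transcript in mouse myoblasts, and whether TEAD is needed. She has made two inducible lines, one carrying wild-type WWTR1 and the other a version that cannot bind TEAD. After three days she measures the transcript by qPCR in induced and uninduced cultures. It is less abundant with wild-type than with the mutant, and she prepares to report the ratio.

That ratio would overstate repression if the mutant raised the transcript. Such mutants can increase T antigen in virus-positive Merkel carcinoma cells, where wild-type decreases it. Myoblasts already express YAP1 and may behave differently, so she must check. She should run an inducible GFP line in the same vector alongside both constructs, calculate log2(induced/uninduced) for each line, and subtract the GFP value from the other two. Each difference gets its own two-sided test. The wild-type difference measures repression, and a mutant difference at or above zero supports a requirement for TEAD.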